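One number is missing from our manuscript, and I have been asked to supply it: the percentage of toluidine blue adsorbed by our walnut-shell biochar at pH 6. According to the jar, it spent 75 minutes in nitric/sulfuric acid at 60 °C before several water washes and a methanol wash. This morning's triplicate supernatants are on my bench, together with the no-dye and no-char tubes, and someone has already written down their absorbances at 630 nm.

Before any arithmetic, I'll scan the entire dye band. After subtracting the no-dye spectrum, does each sample keep the no-char control's peak position and shape, within replicate variation?

Everything depends on that. Char oxidized this hard may leak brown fragments even after methanol washing, and the dye peak can end up about 35 nm higher in wavelength. Binding in solution is the likely, unproven explanation. The 630 nm values would then probably exaggerate uptake, and subtracting the fragments' color wouldn't move the peak back.

I'll also look for browning in the no-dye liquid, spike a solid-free portion with known dye concentrations, and compare its corrected response with buffer standards.

If both comparisons hold, the manuscript gets 100 × (control concentration − residual concentration)/control concentration. If the peak has shifted, it gets a description of the leaching and shift, and a statement that this assay cannot determine adsorption. My calibration may not apply at the new peak either. If my coauthors need a figure, we'll have to validate chromatography with spike recovery.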